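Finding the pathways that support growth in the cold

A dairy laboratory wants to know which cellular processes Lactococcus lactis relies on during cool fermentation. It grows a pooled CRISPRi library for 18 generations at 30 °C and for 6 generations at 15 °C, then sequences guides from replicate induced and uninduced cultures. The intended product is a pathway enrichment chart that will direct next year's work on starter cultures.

Ranking genes by their difference in log2 fold change per generation is customary, but it misleads when depletion is nonlinear. Essential genes that bottom out at both temperatures appear three times as costly in the cold, so translation could top the chart spuriously.

Before enrichment, graph warm fold changes against cold ones. A straight trend of slope three permits simple scaling. Any other trend calls for aligning strain doublings.

For each well-covered guide, calculate n = m + log2((x + 0.5)/b). Here m is culture generations, x is induced counts per million, and b is the corresponding uninduced mean. Normalize all induced samples jointly by cyclic LOESS in limma to obtain n*. Recover induced counts as b × 2^(n* − m), rescaled to the original totals and rounded.

Next, fit ~ condition * exposure in DESeq2. Exposure means generations of induction if the corrected slope stays near three, and induction status if it approaches one. Interactions passing an effect-threshold test supply the enrichment list.

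The procedure lacks benchmarking and can hide genuinely global cold effects, so leading pathways need confirmation with single mutants.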